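Where does a missing signal go? Plant biologists seeking pathogen proteins in leaf vesicles may discard a medium-speed pellet and search the high-speed one. Yet most of the recoverable signal can lie in the first, probably because the coat used to capture the vesicles persists on larger compartments.

Cell biologists measure migration by counting cells on the underside of a porous membrane. In long assays, some cross and then drop off, so the count runs low. Both groups look in one place after their target has divided between two.

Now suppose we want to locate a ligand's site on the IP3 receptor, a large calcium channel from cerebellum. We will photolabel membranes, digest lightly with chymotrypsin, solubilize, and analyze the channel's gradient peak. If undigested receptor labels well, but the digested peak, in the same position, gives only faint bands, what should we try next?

Our peak, like that fast pellet or membrane, is just one destination. A cut complex can sediment normally after shedding a heavily labeled domain, probably through the action of detergent. The related ryanodine receptor can do so. Here it is only a suspicion, but it could cost us the principal site.

So run every fraction and the pellet on gels, with and without competitor during labeling. Unlike fallen cells, what we find needs identifying, because other ligand-binding proteins may sit in the upper fractions. Sequence the competable bands. Then label and digest purified receptor and load it unfractionated. Labeled bands present there but missing from our peak would point to shedding.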